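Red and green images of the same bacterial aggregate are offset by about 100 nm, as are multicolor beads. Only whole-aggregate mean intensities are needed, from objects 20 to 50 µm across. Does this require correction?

No, you can measure these as they are. A 100 nm shift is only 0.2 to 0.5% of an aggregate's diameter, so its effect on the mean is negligible. The matching bead offset shows that it is ordinary optical misregistration between channels.

1. Draw one mask per aggregate, preferably from the constitutive channel if you have one, and apply it to both colors.
2. Subtract each channel's local background and check that no pixels are saturated, since both matter more than the offset.
3. Keep acquisition settings identical across the samples you compare.

Save the bead images, as they would let you register the channels if you later need single-cell measurements or pixel-by-pixel colocalization.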